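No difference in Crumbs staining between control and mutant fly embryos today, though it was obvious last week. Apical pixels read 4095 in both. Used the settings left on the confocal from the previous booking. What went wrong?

Your images are saturated. A value of 4095 is the ceiling of a 12-bit image, so anything brighter is recorded as the same number, and even a large difference in apical Crumbs can disappear. The previous user probably had higher laser power or gain than you used last week. The clipped values can't be recovered, but your slides are probably fine to image again.

- Open one of last week's raw files in the acquisition software and use the reuse or apply settings function. Check that the objective, laser power, gain, offset, pinhole, detection window, zoom and scan speed all match.
- Put on your brightest sample, presumably the control, and turn on the range indicator. Focus through the whole stack, since a new staining batch can saturate even at the old settings.
- Lower the laser power or gain until the brightest apical pixels read about 3000, leaving room for brighter embryos. Keep the background just above zero so that you don't clip the weak signal.
- Save those settings and image both genotypes in one session, matching stage, region and depth. Use embryos you haven't scanned yet if possible, as today's may be partly bleached.

A few embryos of each genotype should tell you within minutes whether the difference is back. Leave today's images out of any intensity measurements. In the new ones, compare background-subtracted apical intensity and the apical to cytoplasmic ratio, which helps separate loss of protein from mislocalisation.

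If the groups still look alike without saturation, confirm that you are scoring true mutants using the balancer marker, since only a quarter of the embryos from a heterozygous cross will be homozygous. Then image last week's slides alongside the current ones, if they are separate preparations. A difference that shows only in the old slides points to the new collection or staining, so repeat that with both genotypes fixed in parallel and stained from one antibody mix.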